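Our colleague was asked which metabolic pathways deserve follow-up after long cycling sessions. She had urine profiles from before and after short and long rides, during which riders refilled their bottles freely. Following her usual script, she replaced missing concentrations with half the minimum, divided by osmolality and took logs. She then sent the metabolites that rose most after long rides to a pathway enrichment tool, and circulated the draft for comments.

The pathway ranking cannot be trusted until its input is rebuilt. If long rides prompted more drinking, missing values will cluster in those dilute samples. Each received a constant and was then divided by a small osmolality. At one third of baseline osmolality, a constant triples, so the tool may be ranking pathways by their hardest-to-measure members.

She should undo the substitution and treat nondetects as censored. After verifying peaks in the lowest-osmolality samples, she should tabulate below-limit results for each ride and time, withdrawing metabolites from comparisons where they are widely unquantifiable. Isolated low measurements can remain, flagged.

She should then regress log raw concentration on log osmolality, overall and within groups, because real increases can flatten the overall fit. Slopes close to one support normalization, whereas nearly constant concentrations belong in a separate, undivided analysis. Borderline cases need judgment, as no cutoff is validated.

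With exclusions recorded, she can normalize, refit and rerun enrichment, using only the retained metabolites as the background. Some pathways may no longer have enough members to assess.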